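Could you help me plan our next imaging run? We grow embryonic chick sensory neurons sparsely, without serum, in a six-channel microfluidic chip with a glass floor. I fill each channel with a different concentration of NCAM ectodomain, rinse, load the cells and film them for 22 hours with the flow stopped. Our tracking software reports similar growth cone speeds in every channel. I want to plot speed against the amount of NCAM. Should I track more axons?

Change the floor first. Even sparse, serum-free cells can attach and extend axons on glass within a day, apparently on proteins they shed. That growth can hide NCAM's contribution however many axons you track.

Mount your channels on glass carrying hexagonal arrays of roughly 5 nm gold dots, checked by electron microscopy. Try spacings of 30, 55, 70, 85 and 140 nm. Most importantly, passivate the intervening glass with polyethylene glycol (PEG) silane. Clamp the chip together, because plasma bonding would damage that layer.

Attach thiol-nitrilotriacetic acid to the gold and load it with nickel. Incubate overnight at 4°C with 1 µg/mL NCAM ectodomain in PBS, His-tagged at its membrane-proximal end so that it faces outward. Give five 15-minute washes before loading cells.

Plot speed against molecules per µm², calculated as 1.155 × 10⁶/d² for spacing d in nanometers, assuming one molecule per dot.

Laboratories report mixed results on this background, so film bare-glass, laminin and PEG-only channels too. The last should remain essentially empty for all 22 hours.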